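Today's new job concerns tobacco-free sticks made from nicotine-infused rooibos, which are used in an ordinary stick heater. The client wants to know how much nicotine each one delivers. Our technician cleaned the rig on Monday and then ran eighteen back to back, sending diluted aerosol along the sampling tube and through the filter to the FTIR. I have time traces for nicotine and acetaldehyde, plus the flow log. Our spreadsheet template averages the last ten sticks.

I doubt that the template suits this job. Like heated tobacco, these sticks make a wet, glycerol-rich aerosol. If it coats the tube and filter, each stick leaves more liquid to trap the next one's nicotine. The last ten could agree nicely and all be low. I am extrapolating from limited tobacco evidence, so I need to look.

For each stick I'll calculate total diluted flow times the integral of mass concentration above background, tail included, with both at one temperature and pressure. I'll also measure how long after acetaldehyde the nicotine peaks, and plot both quantities in running order.

Monday's first stick had the cleanest path, so it is my anchor. I'll keep it and its successors up to the point where the delay starts widening or the yield starts sliding, perhaps only three sticks. If timing and recovery hold throughout, all eighteen can stay.

Then I'll request several brief repeats on cleaned tubing with new filters, and report the mean, between-run spread and cutoff. Air puffs will test for carryover, and pad extracts will test absolute recovery.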